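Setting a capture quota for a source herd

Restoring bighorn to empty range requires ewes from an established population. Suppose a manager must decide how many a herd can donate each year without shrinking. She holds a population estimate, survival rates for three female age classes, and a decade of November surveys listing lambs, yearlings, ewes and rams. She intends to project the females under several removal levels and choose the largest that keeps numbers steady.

The quota depends on a small surplus, so recruitment must be settled first. Recorded ewes commonly include an unknown, fluctuating fraction of male and female yearlings, even where yearlings have their own category. Applying lambs per recorded ewe only to breeders can understate growth by a few percentage points, which may be the whole surplus.

Define R as lambs divided by the sum of ewes and all yearlings. Predict female lambs as 0.5R(A + 2Y), where A and Y are adult and yearling females in the same November. Doubling Y accounts for the unmodeled yearling males and assumes that surveys encounter the sexes equally.

For illustration, 200 ewes, 50 yearlings and 70 lambs give R = 0.28. The formula yields the correct 35 female lambs, while breeders alone yield 28.

With lamb, yearling and adult survivals SL, SY and SA, the first matrix row is [R × SL, 0.5R × SY, 0.5R × SA], using the coming November's R. Surviving lambs enter as nonbreeding members of that survey's denominator. Compare removal levels with this matrix.

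Evidence for misclassification is largely indirect. To assess it locally, compare female yearlings with half the preceding lamb count times SL.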